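A DNA sequencing ladder should show a gap wherever aminoallyl-dU replaces thymine. Instead it shows a band, because treatments meant for guanine and adenine also cut this residue, by an unknown mechanism. Anyone counting bands then misnumbers the sequence.

Similarly, an azide dye intended to couple with an alkyne can, at millimolar concentration, attach to a reactive protein cysteine. A supposedly inert control thus becomes a labeling agent. In both cases, the chemistry accepts more partners than its user expects.

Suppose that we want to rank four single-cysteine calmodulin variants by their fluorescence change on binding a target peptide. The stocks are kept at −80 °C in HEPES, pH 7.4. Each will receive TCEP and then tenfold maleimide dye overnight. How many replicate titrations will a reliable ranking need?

Here the overlooked partners are lysines, which maleimides attack slowly. Scattered dye could still respond to binding, blurring real differences between positions, and replicates would only repeat that error.

Separately, engineered cysteines can form disulfide dimers that withstand TCEP. This happens in cytochrome b5 and is only a suspicion for calmodulin. Establish the probes before counting replicates.

1. Compare each variant untreated, with TCEP, and with 10 mM DTT for 30 minutes, on a nonreducing gel.
2. Use a treatment that leaves essentially all monomer, and desalt thoroughly.
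3. Label immediately with fivefold dye for two hours at room temperature.
4. Confirm by peptide mapping that only cysteine carries dye, then estimate the replicates needed from pilot titrations.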